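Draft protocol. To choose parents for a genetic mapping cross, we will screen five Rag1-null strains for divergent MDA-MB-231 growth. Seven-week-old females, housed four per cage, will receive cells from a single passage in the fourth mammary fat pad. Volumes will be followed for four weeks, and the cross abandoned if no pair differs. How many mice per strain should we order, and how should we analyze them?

Comments. A sample size calculation assumes that the difference is expressed under the conditions tested, and this screen offers only one. Genotypes that diverge in one environment can converge in another, where replication will do little to separate them.

For these tumors, the environment is the implantation site. Rag1-null strains can look alike in the fat pad while differing in the flank, so you could cancel a workable cross. That evidence is limited, with sex and surgery as possible contributors. The reverse also occurs: an effect of host integrin α11 can be detectable only in the fat pad. Since neither site exposes every host effect, budget for both.

1. Randomize females within each strain to flank or fat pad. If space is short, retain NOD, BALB/c and C57BL/6.
2. Pilot 2.5 million cells in 100 µL of PBS, omitting Matrigel unless engraftment requires it.
3. Use the pilot variance to size groups for the strain-by-site interaction, comparing sites near day 21.
4. Model log volume against strain, site, time and their interactions, with mouse as a random effect.
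5. Choose parents from each site's strain ratios and confidence intervals, reading a null as applying only where it was measured.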